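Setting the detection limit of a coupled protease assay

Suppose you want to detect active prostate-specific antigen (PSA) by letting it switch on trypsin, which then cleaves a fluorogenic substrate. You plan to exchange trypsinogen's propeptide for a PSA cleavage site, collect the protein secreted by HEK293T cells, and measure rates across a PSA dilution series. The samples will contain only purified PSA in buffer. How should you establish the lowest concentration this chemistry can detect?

Settle the zymogen design before calibrating. Removing the acidic propeptide can sharply lower activity after activation, so the planned reporter could give a needlessly poor detection limit even with a good PSA site.

Build a second reporter in this order: signal peptide, whole native propeptide, PSA site, mature trypsin. Cleavage must expose the mature N-terminal isoleucine. Give both reporters the same C-terminal His tag, check secretion by blot, and purify them. Incubate equal amounts at 37°C with and without 10 μg/mL PSA. At four hours, keeping the propeptide can give about four times the activity per milligram. That benefit is known for one PSA site, and its mechanism is unknown, so follow cleavage and activity to 24 hours before rejecting yours.

The retained propeptide leaves the reporter open to activation by enterokinase, but these samples contain none.

Run the dilution series with the reporter that gives more signal over its untreated background. Estimate the detection limit as 3.3 times the standard deviation of the no-PSA rates, divided by the calibration slope, and report it for that construct.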